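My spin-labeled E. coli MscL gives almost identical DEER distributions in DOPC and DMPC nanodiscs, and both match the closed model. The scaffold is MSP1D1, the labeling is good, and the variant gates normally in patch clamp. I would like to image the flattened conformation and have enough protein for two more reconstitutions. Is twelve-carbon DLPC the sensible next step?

Accepted answer: Go longer and use DSPC. Choosing shorter chains is liposome reasoning, which can fail inside a scaffold. In discs, this saturated eighteen-carbon lipid shifts MscL toward flattened, expanded conformations, perhaps because sparse lipids stretch to fill the belt. That explanation remains unconfirmed. Incubate for 40 minutes at room temperature, far below its 55 °C transition, then use detergent-adsorbing beads overnight at 4 °C. Spend your second reconstitution on a repeat, and freeze grids only if both DEER distributions move further from the closed prediction than your DOPC sample does.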